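A hasty reader of a phage selection might decide, after three rounds, that the library contains no sugar-binding proteins. But each round may enrich binders only modestly, perhaps because they grip weakly and their phages grow slowly. A rare one can take six to eight rounds to surface.

An antibiotic plate invites the same mistake. With some bacteria that make drug-degrading enzymes, the zone around a meropenem disk is bare at 20 hours and dotted with colonies at 40. The routine overnight reading misses them.

Both procedures end when ordinary positives would have appeared, leaving the stragglers among the negatives. That matters even when drawing up a timetable.

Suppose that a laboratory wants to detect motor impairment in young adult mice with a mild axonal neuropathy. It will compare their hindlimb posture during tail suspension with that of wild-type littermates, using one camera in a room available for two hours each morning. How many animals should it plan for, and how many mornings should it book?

Both numbers depend on how long a faint abnormality is given to appear, and replication cannot recover something that happens after everyone has stopped watching. Leg closure could be this experiment's rare binder or tardy colony. A schedule built on the conventional half-minute might then produce a large, confident and false report of normality.

In at least one demyelinating model, mildly affected mice stay spread for a minute or two and then gradually close, while most wild types remain spread for six. Whether axonal disease behaves likewise is only a suspicion, so begin with an ethically approved pilot. Film one continuous six-minute suspension per mouse, stopping for distress. Measure the angle between the hindlimbs blind at 1–2 and 4–5 minutes, and plot every minute in case onset differs. Calculate group size from the littermates' late-angle variance and the smallest difference worth detecting. Allowing ten minutes per animal with handling, book one morning for every twelve mice.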